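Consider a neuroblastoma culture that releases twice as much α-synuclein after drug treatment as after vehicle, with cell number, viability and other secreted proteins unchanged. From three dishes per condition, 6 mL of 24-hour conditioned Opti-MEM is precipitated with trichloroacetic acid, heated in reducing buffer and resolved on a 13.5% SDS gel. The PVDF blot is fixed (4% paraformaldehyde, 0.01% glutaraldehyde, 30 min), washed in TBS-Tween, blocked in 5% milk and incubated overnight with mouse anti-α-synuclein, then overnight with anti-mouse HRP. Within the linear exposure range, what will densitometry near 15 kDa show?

The band near 15 kDa will be about twice as intense in the drug lanes as in the vehicle lanes, with some scatter among dishes.

Equal volumes of medium from equal numbers of cells carry the twofold difference into the precipitation. Trichloroacetic acid may not recover everything, but both conditions have essentially the same bulk protein content, so the fraction recovered should be similar and cancel in the ratio. After heating in reducing SDS buffer, α-synuclein runs mainly as its roughly 14.5 kDa monomer, and fixation helps retain it in all lanes through the long incubations. With detection in the linear range, the background-corrected drug-to-vehicle ratio comes out close to 2.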